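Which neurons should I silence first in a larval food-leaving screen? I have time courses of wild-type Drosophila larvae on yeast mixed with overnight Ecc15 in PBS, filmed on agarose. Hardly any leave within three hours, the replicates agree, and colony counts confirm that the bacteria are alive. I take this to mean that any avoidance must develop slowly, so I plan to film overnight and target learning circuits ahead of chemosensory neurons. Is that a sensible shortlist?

Hold off on the shortlist, because your larvae may never have met the aversive cue. On agarose, essentially none leave this mixture. On nutrient agar, departures from a heavy dose begin within minutes. The likely reason is that overnight cells must restart metabolism, which yeast paste alone does not support. That explanation is inferred, and the cues are unidentified. Colony counts establish only viability, and replicates can agree because they all lack the stimulus.

Change the plate before extending the movie. Mix 100 µL of OD600 200 suspension into 0.5 g of yeast, spot 100 µL portions onto LB agar and agarose, and wait 30 minutes at room temperature. Put at least 40 rinsed second instars on each and follow the fraction off the food in darkness for at least 2.5 hours. Run triplicates on three separate occasions. On LB, also confirm that larvae stay on clean yeast, heat-killed Ecc15 and harmless E. coli at matched density.

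If most now leave live Ecc15 on LB, screen under those conditions. Your agarose curves give you no grounds for favoring learning circuits.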